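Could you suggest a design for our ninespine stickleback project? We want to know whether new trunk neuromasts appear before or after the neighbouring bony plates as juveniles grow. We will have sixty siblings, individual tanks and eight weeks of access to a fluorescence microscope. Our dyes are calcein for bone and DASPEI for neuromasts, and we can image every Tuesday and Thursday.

A question about order invites you to label the same animals again and again, which makes the oldest animals also the most often treated. If labelling becomes less dependable with repetition, that change gets folded into the developmental sequence.

In threespine sticklebacks, repeated DASPEI is reported to make neuromast staining unreliable, for unknown reasons, whereas weekly calcein works. Findings elsewhere are mixed, and for ninespines this is only a suspicion. If it applies, you would overlook new neuromasts and could wrongly conclude that bone comes first.

I would follow eight fish with calcein alone, using 0.2% for 10 minutes weekly and confirming that it suits your species. Take four fresh fish each week for neuromasts. Give them calcein on Tuesday and 0.025% DASPEI for 15 minutes on Thursday, then rinse, image and retire them. Order these fish by plate count to infer the sequence.

Use the spare siblings to check the concern. Restain some throughout the eight weeks and compare them with stage-matched fish receiving their first DASPEI. Until those counts agree, chart neuromasts only from fish exposed once.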